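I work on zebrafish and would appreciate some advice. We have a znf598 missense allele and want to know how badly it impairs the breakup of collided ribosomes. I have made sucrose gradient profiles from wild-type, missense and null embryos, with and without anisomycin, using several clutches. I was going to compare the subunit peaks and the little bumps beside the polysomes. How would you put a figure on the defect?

Keep those bumps, probably halfmers, out of the score. They survive ZNF598 deletion in anisomycin-treated human cells, so they could disguise a severe allele. Follow the loss of polysomes and the gain in both 60S and 80S. For each, find Δ, the treated minus untreated fraction of total ribosomal absorbance. The percentage defect is 100 × (Δwild type − Δmissense)/(Δwild type − Δnull). Average those with controls separated well beyond clutch variation. The evidence is from one human line, so first confirm that your null dampens all three changes.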